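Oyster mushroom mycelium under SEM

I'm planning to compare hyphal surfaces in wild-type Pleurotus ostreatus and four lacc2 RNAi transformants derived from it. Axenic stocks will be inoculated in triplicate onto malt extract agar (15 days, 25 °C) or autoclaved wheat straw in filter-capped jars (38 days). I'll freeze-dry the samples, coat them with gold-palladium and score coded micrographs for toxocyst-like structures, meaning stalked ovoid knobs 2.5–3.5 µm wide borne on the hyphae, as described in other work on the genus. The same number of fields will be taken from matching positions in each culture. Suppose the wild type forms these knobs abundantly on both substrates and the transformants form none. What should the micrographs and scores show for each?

The score depends on recognising a head of the right size joined by a stalk to a hypha. A contaminating mould or yeast could supply ovoid bodies of similar dimensions, particularly over 38 days on straw. To create the proposed contrast, however, it would have to mimic stalked attachment and grow abundantly in the wild-type cultures on both substrates while sparing all four derived strains. With axenic stocks, autoclaved straw and filter caps, that is remote. Loose spores would fail the scoring definition, and substantial contamination would probably be evident on agar.

Preparation is the other consideration. Toxocysts are delicate, and freeze-drying removes their volatile contents and can wrinkle, shrink or detach the heads. Erasing the contrast would require nearly all of an abundant population to become unrecognisable. Freeze-drying avoids solvent washes and largely avoids surface-tension damage, while SEM needs only the remaining stalk and outer form, so partial distortion is more likely than wholesale loss. The metal coat adds only nanometres, and all strains receive the same treatment.

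Wild-type micrographs should therefore show numerous stalked ovoid knobs, roughly 2.5–3.5 µm wide with some shrunken or collapsed, along hyphae from both agar and straw. Scores should be clearly positive, though variable between fields. All four transformants should show hyphae without these knobs and score zero or nearly zero on both substrates. This would support loss of toxocyst-like structures in the transformants.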